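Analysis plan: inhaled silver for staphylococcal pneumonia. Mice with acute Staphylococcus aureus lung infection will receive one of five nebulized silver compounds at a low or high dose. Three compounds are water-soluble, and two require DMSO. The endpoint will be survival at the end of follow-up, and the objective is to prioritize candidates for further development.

Soluble compounds will be given in sterile water, and the others in a common DMSO vehicle. Benefit will equal treated survival minus survival of the concurrent infected sham for that vehicle.

Using DMSO throughout could distort priorities. In murine Pseudomonas pneumonia, soluble silver carbenes lose benefit with increasing dose in 10% DMSO but retain or gain it in water. Sham subtraction would not remove the likely cause, an interaction between solvent and dose, so DMSO cannot be presumed neutral in staphylococcal infection without checking. Candidates will therefore be ranked only within their own vehicle.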